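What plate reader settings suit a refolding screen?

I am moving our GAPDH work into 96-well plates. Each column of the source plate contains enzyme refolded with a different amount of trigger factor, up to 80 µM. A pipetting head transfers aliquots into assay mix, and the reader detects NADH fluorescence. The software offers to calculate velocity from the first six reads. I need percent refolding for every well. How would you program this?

Set up a long kinetic run and let every well have its own fitting interval. Trigger factor travels into the assay with your enzyme and keeps rebinding subunits that may be nearly native already. They become active only on assembling, so wells with more chaperone take longer to reach full speed. The first six reads would make those wells look like folding failures.

1. Include blanks and native controls containing the same amount of GAPDH as the samples. Use NADH standards to confirm that fluorescence is linear over your working range.
2. Test the 80 µM condition to choose the duration. Try 30–60 minutes with reads every 10–15 seconds, and adjust until the rate clearly levels off. Curves can still bend upward after ten minutes.
3. Match enzyme concentration and dilution across wells, since assembly depends on concentration, and supply substrate for the whole run. Start reading immediately, using fewer wells per run if necessary.
4. Calculate rolling slopes over enough points to suppress noise, then fit each well's steepest sustained straight section. Expect it early in native controls and later in chaperone-rich wells.
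5. Compute percent refolding as 100 × (steepest sample slope − blank slope)/(steepest native slope − blank slope).
6. Export the lag too, defined as the time when the fitted line crosses the well's starting signal.
7. Read longer if wells finish while accelerating. Flag results as lower bounds where depleted substrate or accumulated product cuts the rise short.

To test the interpretation, confirm that extra chaperone prolongs the lag and that extra enzyme at the same chaperone ratio shortens it. Activation should take on the order of ten minutes, against over an hour for refolding from denaturant. Similar times would suggest fresh folding in the wells.

Your percentages will include subunits capable of assembling, and they may still fall at large chaperone excess for reasons the lag does not necessarily explain.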